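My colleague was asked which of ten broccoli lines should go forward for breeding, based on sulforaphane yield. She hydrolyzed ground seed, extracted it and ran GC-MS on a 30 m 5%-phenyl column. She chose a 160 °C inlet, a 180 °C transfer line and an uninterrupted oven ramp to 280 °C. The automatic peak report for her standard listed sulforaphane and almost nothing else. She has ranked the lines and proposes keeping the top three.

The selection should wait, because the peak report cannot show that sulforaphane survived the oven. When it decomposes along the column, the resulting 3-butenyl isothiocyanate emerges as a low, wide hump just before the parent. Software looking at that product's usual early retention time will miss it, and uneven losses could reorder closely matched lines.

She should extract m/z 113 across the standard's whole chromatogram and check the spectrum of any hump. She should then stop the ramp at 150 °C until sulforaphane is fully out, starting with a 14-minute hold and helium at 1.5 mL/min. Only afterward should the oven reach 280 °C.

Her cool zones buy little. She can restore the inlet to 225 °C with a 20:1 split, expecting under 1% breakdown, and the transfer line to 250–290 °C.

The size of column loss is not well established, so she should compare both programs for the hump and for response against an internal standard, such as 2,6-dimethylphenyl isothiocyanate. If the ramp loses analyte, she should recalibrate and remeasure all ten lines before discarding any.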